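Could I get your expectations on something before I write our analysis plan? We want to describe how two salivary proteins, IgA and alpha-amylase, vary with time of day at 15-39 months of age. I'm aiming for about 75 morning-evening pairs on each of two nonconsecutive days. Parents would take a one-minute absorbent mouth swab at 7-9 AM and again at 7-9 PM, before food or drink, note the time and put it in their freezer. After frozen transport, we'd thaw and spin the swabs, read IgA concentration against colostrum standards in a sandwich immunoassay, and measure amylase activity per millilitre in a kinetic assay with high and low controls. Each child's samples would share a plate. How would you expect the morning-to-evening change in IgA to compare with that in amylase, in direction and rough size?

The two proteins reach saliva by different routes. IgA is made by plasma cells and transported fairly continuously across the glandular epithelium, so it accumulates when flow is low during sleep, peaks around waking and then falls. Amylase is released from acinar granules under autonomic control, and its activity typically dips shortly after waking and climbs through the day. That rhythm should be present in toddlers, although probably weaker and less regular than in adults.

One concern is that both readings are per millilitre, so more concentrated morning saliva could affect the comparison. This would enlarge an IgA fall and shrink an amylase rise. However, a shared concentration factor moves both proteins in the same direction and cannot by itself produce opposite trends. To reverse the amylase trend, it would have to outweigh the daytime increase in secretion, which is unlikely because amylase per millilitre usually rises despite ordinary changes in flow. Low overnight flow is also part of the physiology being described, so it limits claims about secretion rate without invalidating the concentration pattern.

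Time since waking could matter too, since both proteins change quickly early in the morning. Samples taken immediately on waking will show a larger IgA fall than those taken an hour later. This should alter the size of the change more than its direction, and recording wake time allows adjustment.

The likeliest result is therefore a clear evening fall in IgA and a smaller, more variable rise in amylase. As rough planning estimates, IgA may fall by 30-60% and amylase may rise by 10-40%, with some children showing flat or reversed amylase changes. The plan should model log values with child as a random effect, include day and time since waking, and report evening-to-morning ratios for concentration and activity.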